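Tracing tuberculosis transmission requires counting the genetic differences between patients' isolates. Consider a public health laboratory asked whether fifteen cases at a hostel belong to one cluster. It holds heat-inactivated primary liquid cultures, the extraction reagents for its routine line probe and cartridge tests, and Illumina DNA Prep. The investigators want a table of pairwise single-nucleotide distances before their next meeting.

Distances can be counted only at well-covered positions, and a failed library removes a patient from the analysis. The extraction must therefore be settled first.

The line probe kit, GenoLyse, is a reasonable starting point. It is easily rejected on the grounds that alkali denatures the double strands needed for tagmentation, yet after purification it can match CTAB in mapping and depth. Lyse saline-washed, DNase-treated cells, allowing ten minutes at 95°C. Precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Wash and dry the pellet, redissolve it in 20 µL of water, and clean it with an equal volume of AMPure XP beads.

Compatibility is specific to the reagent. Xpert cartridge sample buffer gives high apparent yields but failed libraries, a problem that PCR for a mycobacterial target around 600 bp long can expose.

Confirm library quality, mapping and depth before computing distances. Evidence for this route is sparse and does not establish variant accuracy, so compare calls from a few cultures against matched CTAB extracts.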